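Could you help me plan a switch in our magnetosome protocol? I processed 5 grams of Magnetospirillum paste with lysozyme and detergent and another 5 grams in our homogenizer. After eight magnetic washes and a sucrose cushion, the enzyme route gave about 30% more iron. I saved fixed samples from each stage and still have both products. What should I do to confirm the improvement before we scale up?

The usual approach treats purified iron as magnetosome yield, but it also counts bacteria that never opened. They follow the magnet and can cross the cushion, and each holds roughly two to four times as much iron as its crystals alone. Your apparent winner may simply lyse less well.

Start with your fixed samples. Use a permeant DNA stain to count cells in equivalent amounts taken before and after lysis, and call the surviving fraction u. Estimate the ratio of measured to free magnetosome iron as 1 + ku/[f(1 − u)]. Use 0.25–0.45 for f, the portion of cell iron in magnetite, and 0–1 for k, the recovery of cells relative to free particles. If a tenth survived, inflation could reach about 45%, covering your entire gain.

That estimate has not been validated as a correction, so test your products directly. Scan many electron microscopy fields at low magnification. Then thoroughly sonicate and rewash one aliquot while merely rewashing another. If sonication removes both cells and extra iron, carryover is likely.

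Reprocess any product containing cells and repeat the assay. Unless the advantage survives, keep the homogenizer, which scales well and preserves chains.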